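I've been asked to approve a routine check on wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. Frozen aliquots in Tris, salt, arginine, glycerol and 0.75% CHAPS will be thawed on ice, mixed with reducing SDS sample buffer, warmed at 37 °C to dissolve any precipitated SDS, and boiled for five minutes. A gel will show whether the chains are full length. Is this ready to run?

I notice warmth combined with a large excess of additive, and a plentiful helper can change which shape a protein adopts. In ion-channel microscopy, a sterol stabiliser probably locks pores in their plugged form. Here CHAPS appears to lower melting from about 49 to 37 °C. A hold meant to preserve folding would belong near 25 °C, checked against a melting curve, since detergent results are mixed.

But the shift can only spoil an answer that depends on folding. I am asking about chain length, and the SDS and boiling are there to unfold everything. Any help from CHAPS leaves the chains just as long. I'll approve the plan as written, with the usual size markers and reference lane.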